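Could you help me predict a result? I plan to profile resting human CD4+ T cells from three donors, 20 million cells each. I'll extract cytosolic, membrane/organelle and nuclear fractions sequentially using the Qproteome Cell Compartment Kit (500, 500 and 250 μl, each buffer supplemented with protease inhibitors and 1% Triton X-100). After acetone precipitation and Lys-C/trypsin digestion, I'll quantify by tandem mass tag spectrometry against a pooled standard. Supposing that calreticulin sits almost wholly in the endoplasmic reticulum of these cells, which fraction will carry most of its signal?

The result depends on what each buffer dissolves. Sequential extraction works because the first buffer opens the plasma membrane gently and releases soluble cytosolic proteins while leaving the organelles sealed. Only the second buffer is meant to dissolve the endoplasmic reticulum, so with the kit as supplied you would expect calreticulin in the membrane/organelle fraction.

You might worry that resting T cells, with their large nucleus and thin rim of cytoplasm, fractionate untidily. That could cause some carryover between steps, but it would not normally move the bulk of an ER protein. The much larger effect here comes from adding 1% Triton X-100 to every buffer, including the first. That is roughly sixty times its critical micelle concentration and is an ordinary concentration for lysing cells. Your 500 μl contains about 5 mg of detergent, far more than the membrane lipid in 20 million small lymphocytes, so the ER will dissolve along with the plasma membrane.

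Calreticulin is a soluble protein of the ER lumen, with no transmembrane anchor. Once that membrane is gone, it will stay in the first supernatant, leaving little for the later buffers to recover. All three donors will show the same pattern, and the pooled standard cannot correct it, because the mixing happens before labelling.

To preserve the compartments, leave the Triton out and use the kit buffers as directed. If you need extra detergent, add it to each fraction after separation. Before committing to the mass spectrometry, blot a pilot extraction for GAPDH, calreticulin or BiP, and histone H3.

As written, most of the calreticulin signal will be in the first, nominally cytosolic fraction, even though the protein resided in the ER.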